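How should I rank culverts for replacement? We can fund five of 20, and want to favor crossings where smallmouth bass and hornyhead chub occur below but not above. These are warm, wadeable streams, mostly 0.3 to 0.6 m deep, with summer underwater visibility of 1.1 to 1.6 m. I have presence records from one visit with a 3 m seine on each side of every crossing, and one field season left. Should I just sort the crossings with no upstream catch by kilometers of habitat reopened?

Best answer: First confirm those upstream absences by snorkeling, because your whole ranking rests on them. A small seine can easily miss bass and chub, so you could pay to reconnect water they already occupy. For such open-water fishes, snorkeling often yields two to three times as many detections.

Your modest visibility is no reason to stay with the net. Haze reduces seine detection as well, and snorkeling can remain better near 1 m. Depth also helps a snorkeler, up to about 0.4 m, without helping the seine.

1. Measure horizontal visibility on arrival and snorkel if it exceeds 1 m. Otherwise, use capture gear.

2. Survey 100 to 200 m on each side of the crossing in good daylight. Move upstream at about 2 m per minute through all wadeable habitat, with one or two observers in lanes according to width. Walk slowly and scan wherever a mask will not submerge.

3. Visit every reach at least twice at summer baseflow, logging clarity, depth, velocity and temperature.

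4. At some reaches, seine after snorkeling, since hauling disturbs the habitat. The evidence covers few species, so this checks the advantage for yours. It may not hold if you add darters.

5. Fit an occupancy model with logit detection depending on species, method, the four covariates and depth squared. Let the species, clarity and depth effects vary by method.

6. Compute the chance of missing an occupied reach over k independent visits as (1 − p)^k. As an illustration, one visit at p = 0.3 misses 70%, while two at p = 0.65 miss about 12%. Check the intervals, and add visits or another method where doubt could change your top five.

Then, for each species, multiply the kilometers reopened by the estimated probability that it is present below and absent above. Sum those scores for each crossing and sort.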